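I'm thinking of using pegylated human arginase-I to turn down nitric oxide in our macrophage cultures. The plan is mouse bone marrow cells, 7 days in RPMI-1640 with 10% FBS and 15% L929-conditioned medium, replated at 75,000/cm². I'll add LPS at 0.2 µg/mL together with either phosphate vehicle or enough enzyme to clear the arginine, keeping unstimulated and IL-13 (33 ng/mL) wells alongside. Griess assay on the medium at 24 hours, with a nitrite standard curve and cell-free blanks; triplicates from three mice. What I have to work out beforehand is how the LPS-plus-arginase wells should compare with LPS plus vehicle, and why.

The Griess readout relies on cells releasing enough nitric oxide for nitrite to accumulate in medium. Mouse macrophages are the classic material for this: unlike cultured human macrophages, they strongly induce iNOS with LPS. Sustained output depends on extracellular arginine, which arginase converts to ornithine and urea. Because iNOS takes several hours to appear, simultaneous enzyme addition is early enough.

Macrophages can regenerate arginine from citrulline, which could blunt the effect. However, RPMI contains no citrulline, serum supplies little, and arginase makes none, so recycling should support only a small residual output.

Cell death could also lower nitrite, but explaining a large fall would require losing most of the cells. Differentiated macrophages generally tolerate a day of arginine shortage, so this is unlikely. A live-cell count at harvest would quantify any modest loss.

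The LPS-plus-arginase wells should therefore contain much less nitrite than LPS plus vehicle. As a rough estimate, vehicle wells should reach ten to a few tens of micromolar, depending on medium volume, while enzyme-treated wells should approach the near-blank unstimulated and IL-13 wells. The main cause is substrate deprivation, possibly reinforced by reduced iNOS translation, so the fall would not itself demonstrate a switch to an IL-13-like state.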